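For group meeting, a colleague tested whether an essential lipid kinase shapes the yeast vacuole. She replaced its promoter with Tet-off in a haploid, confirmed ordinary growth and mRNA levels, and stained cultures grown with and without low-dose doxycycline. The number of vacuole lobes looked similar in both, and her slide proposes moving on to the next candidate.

Keep this candidate for now. The promoter swap may have disturbed the vacuoles so much that repression adds little, and ordinary growth and mRNA cannot exclude that. Count lobes side by side in the wild-type parent, her strain, and her strain carrying a copy with its native promoter and terminator, all with and without doxycycline. Compare the untreated cultures first. If hers differs from the parent and the added copy corrects it, the kinase affects vacuole shape. If they match within a tight confidence interval, her original comparison holds.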